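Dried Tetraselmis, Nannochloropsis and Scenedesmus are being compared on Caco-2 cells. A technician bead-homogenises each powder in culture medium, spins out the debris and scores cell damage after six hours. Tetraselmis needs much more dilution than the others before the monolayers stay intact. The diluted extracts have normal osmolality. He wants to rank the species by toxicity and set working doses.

**1. Which step matters most?**

He should wash every powder before disruption. He suspends it gently at 10% w/v in isotonic medium, pellets at the lowest effective speed, removes the supernatant and repeats. He then restores the volume, homogenises and titrates beside unwashed extract.

**2. Why is his present ranking unreliable?**

Dried-on residues, possibly salts, can lower tolerated doses anywhere from twofold to a thousandfold, even at normal osmolality. The species gap might vanish after washing.

**3. How can he check?**

The culprit is unidentified, so he should test the washes on cells and compare protein and pigment in washes and extracts to exclude depletion.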